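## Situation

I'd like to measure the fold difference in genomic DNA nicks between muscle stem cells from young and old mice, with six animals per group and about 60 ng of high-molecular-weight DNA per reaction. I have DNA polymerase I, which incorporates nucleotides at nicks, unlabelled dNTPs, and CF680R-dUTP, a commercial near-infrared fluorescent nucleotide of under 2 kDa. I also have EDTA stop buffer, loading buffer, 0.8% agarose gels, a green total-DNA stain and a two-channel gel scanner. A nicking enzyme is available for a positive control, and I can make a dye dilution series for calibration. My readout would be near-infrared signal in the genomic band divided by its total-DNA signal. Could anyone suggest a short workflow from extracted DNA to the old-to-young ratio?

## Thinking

The shortest workflow is to label, stop with EDTA and load directly, letting the gel remove unincorporated nucleotide. This assumes that a molecule under 2 kDa must run far ahead of genomic DNA, which has not been checked for this conjugate.

Small size does not guarantee that. A molecule too small to be sieved by agarose moves according to its charge relative to its drag. A bulky dye on a single nucleotide can have much lower mobility than short DNA, while genomic DNA is slowed by the gel. The two could therefore end up close together.

The quantities make any overlap serious. Sixty nanograms contains about 180 picomoles of nucleotides, so an illustrative nick every 100,000 bases gives about two femtomoles of sites. A 20 µl reaction with 1 µM label contains ten thousand times that amount of dye. Even with many labels incorporated per nick, a faint tail of free dye could dominate and push the age ratio towards one. A heavily nicked positive control might still look convincing, and a dilution series would confirm only detector linearity unless its migration were examined.

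Other objections weigh less. Nick translation adds multiple labels per site, but that factor should largely cancel in short, identical reactions. Extraction adds nicks, but parallel handling should make it a shared background that compresses the ratio. Comigration is only a risk, yet it could erase the measurement and is cheap to prevent.

Label 60 ng from each of the twelve mice, alongside the nicked control, using one mix of polymerase, dNTPs and CF680R-dUTP for about 30 minutes at 15 °C. Include a matched reaction without polymerase. Stop with EDTA, then remove free nucleotide by gel-filtration spin column before loading. Run the gel, stain and scan both channels within their linear ranges. The polymerase-free lane should be nearly dark in the infrared at the genomic position; otherwise repeat the cleanup.

Divide infrared by green signal for each band and subtract the polymerase-free value. The old mean divided by the young mean, with an interval based on animals, should then give a reasonably dependable fold difference in labelable nicks.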